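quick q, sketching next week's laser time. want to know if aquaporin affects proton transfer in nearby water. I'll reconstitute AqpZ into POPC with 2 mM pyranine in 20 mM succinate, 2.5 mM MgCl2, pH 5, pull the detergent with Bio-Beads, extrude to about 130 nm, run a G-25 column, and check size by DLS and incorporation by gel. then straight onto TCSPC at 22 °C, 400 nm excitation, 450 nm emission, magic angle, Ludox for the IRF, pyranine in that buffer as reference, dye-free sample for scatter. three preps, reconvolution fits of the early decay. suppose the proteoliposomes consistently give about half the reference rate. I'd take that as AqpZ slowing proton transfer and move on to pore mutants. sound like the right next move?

Emission at 450 nm follows the disappearance of excited, protonated pyranine, averaged over every dye molecule in the sample. At pH 5 the ground state is almost fully protonated, so the excitation choice is sound. Magic-angle detection removes rotational contributions, while Ludox and the dye-free sample address instrument response and scatter. Transfer takes roughly 100 picoseconds, so a twofold slowing should be resolvable with a suitably fast detector.

Geometry makes the proposed interpretation harder. In a 130 nm vesicle, only roughly 5 percent of the lumen lies within a nanometre of the membrane, and much less lies beside AqpZ. Pyranine cannot enter the pore. Halving the overall rate would therefore require either dye accumulating at the surface or a change throughout the trapped solution.

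Surface accumulation needs no protein. Pyranine is strongly anionic and can associate with phosphatidylcholine headgroups, which acidic conditions and bound magnesium may encourage. Each vesicle holds roughly a thousand dye molecules against tens of thousands of inner-leaflet lipids, and the column removes the free external dye. Bound dye would experience slower water and reduced access to succinate, itself a proton acceptor. Plain POPC vesicles could thus give the same result against a buffer reference. Residual detergent might contribute too. Self-quenching is a weaker explanation, since it would normally shorten the decay.

Neither DLS nor the gel reveals where the dye sits, and three preparations would faithfully repeat a lipid effect. Pore mutants could then all resemble wild type, consuming laser time without explaining the slowing.

Hold the mutants and make one change: use protein-free POPC vesicles as the main reference, taken through the same detergent, Bio-Beads, extrusion and column steps with matched dye, buffer and size. Equal slowing would point to the vesicle environment, whereas reproducible extra slowing with AqpZ would justify mutants to separate pore effects from dye binding to protein. The present comparison almost certainly cannot isolate AqpZ, and membrane association seems the likelier explanation.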